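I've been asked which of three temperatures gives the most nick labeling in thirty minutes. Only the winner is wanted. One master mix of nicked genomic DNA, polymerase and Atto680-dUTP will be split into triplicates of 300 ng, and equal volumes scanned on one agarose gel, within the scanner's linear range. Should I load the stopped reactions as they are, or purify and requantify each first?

Most people would ask about unequal starting damage, but every tube gets the same DNA. What catches my eye is that one reading, band brightness, could have two origins. Similarly, a strong X-ray absorption peak can come from either an open or a distorted closed iron core in an enzyme.

Some Atto680-dUTP batches contain fluorescent impurities that run with genomic DNA, inflating incorporation and flattening ratios. That is why quantitative work calls for a P30 spin column. To pick the wrong winner, though, I would need the added signal to differ between conditions. Here each lane receives the same amount of the same stock, and adding a constant to three numbers leaves their order alone.

The impurities may well be present, but they can't change this decision. I'll load directly, average the triplicates and report which temperature gives the brightest band.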